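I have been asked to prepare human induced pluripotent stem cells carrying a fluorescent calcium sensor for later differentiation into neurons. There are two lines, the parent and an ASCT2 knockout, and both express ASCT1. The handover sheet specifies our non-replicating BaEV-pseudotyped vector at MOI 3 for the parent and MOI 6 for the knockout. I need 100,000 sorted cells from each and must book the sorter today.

I cannot base the booking on that doubled dose. The knockout must rely on human ASCT1, which fuses cells well with this envelope but barely admits vector. Its effective titre could be a thousandfold below the parent's. That figure comes from limited work in other cells, so I need my own measurement.

We only want the sensor delivered, so I will first request a VSV-G version for both lines.

If none is available, I will pilot MOI 1, 3 and 10 on both lines, with identically treated double-knockout cells for background if I can get them. I will count about 100 positives per dose, subtract background to get f, and calculate r = −ln(1 − f)/MOI. Within that range, I can predict f = 1 − exp(−r × MOI).

The booking follows from yield ÷ (f × recovery). At 0.1% positive and 50% recovery, I would need 200 million cells, which is unrealistic. I would then sort a few, expand them and recheck both transporters, since rare positives may not represent the line.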